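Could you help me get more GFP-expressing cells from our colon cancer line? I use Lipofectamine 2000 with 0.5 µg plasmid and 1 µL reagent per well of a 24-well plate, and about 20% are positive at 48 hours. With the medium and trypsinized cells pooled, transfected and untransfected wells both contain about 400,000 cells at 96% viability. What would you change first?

Titrate the reagent and DNA first. Try 1, 1.5 and 2.5 µL of lipid with 0.5 and 0.8 µg of plasmid, in triplicate, and choose the combination giving the most live green cells at 48 hours.

When lipofection kills many cells through apoptosis, adding a caspase inhibitor such as Q-VD-OPh beforehand can improve yield. Your pooled counts and viability match the untransfected wells, however, so there is no such loss to rescue. Proceed with ordinary delivery optimization, and keep counting the same way as the doses rise.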